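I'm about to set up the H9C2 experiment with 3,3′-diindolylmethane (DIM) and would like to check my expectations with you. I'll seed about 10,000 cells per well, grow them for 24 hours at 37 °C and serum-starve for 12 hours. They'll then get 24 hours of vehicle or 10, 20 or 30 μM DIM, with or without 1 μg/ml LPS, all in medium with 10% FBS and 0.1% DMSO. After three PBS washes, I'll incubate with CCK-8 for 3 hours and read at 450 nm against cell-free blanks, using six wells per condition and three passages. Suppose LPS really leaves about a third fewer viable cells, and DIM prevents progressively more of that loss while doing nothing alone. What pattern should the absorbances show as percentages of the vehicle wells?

One thing that could affect your cells besides LPS and DIM is the DMSO. At 0.1% for 24 hours it is normally well tolerated, and every well gets the same amount, so a small proportional effect cancels when you divide by vehicle. It would have to interact strongly with a treatment to distort the pattern, which is unlikely at that concentration, and constant solvent can't create a DIM dose trend.

CCK-8 also responds to reducing activity, so leftover compound or altered metabolism per cell could separate colour from cell number. Your three washes make direct chemical interference negligible, and the blanks remove reagent background. LPS may shift activity per cell somewhat, but that is more likely to move the exact percentage than to hide the loss of a third of the cells.

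Under your supposition, blank-subtracted absorbances should be 100% for vehicle, about 100% for all three DIM-only groups, and roughly 67% for LPS alone. LPS with 10, 20 and 30 μM DIM should climb stepwise from there towards 100%, for example 75%, 85% and 95%, with the actual steps depending on how complete the protection is. You can go ahead as planned.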